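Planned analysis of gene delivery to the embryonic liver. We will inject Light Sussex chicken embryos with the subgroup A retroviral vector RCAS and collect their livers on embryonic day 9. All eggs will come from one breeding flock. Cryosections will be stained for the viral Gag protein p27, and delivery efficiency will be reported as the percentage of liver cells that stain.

This endpoint rests entirely on Gag, which also appears in uninjected embryonic heads from some specific pathogen free White Leghorn flocks. Whether Light Sussex liver shares that background is unsettled, but if it does, efficiency will be overstated. We will therefore first stain every fifth liver section from about eight uninjected day 9 embryos, with infected and secondary-only controls. A blank screen with working controls will permit scoring of recurring patterns. Any staining will send us to a flock that passes, or to anti-RSV A antiserum, once shown to label infected liver and spare the background patches.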